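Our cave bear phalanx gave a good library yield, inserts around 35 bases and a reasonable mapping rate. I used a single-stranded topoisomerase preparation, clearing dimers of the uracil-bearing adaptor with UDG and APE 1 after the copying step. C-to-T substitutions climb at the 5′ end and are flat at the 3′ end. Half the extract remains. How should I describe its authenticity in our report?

Remake the library before judging the bone. UDG attacks sample uracils too, and even after copying, digestion can erase 3′ damage while sparing 5′ damage, yield and mapping rate.

Use the same extract with an HPLC-purified, 5′-phosphorylated first adaptor carrying an abasic dSpacer instead of uracil. Skip UDG and APE 1, and copy and amplify with uracil-tolerant polymerases. Dimers remain suppressed, though less effectively at very low input, so include a blank and dilutions. Evidence for this artefact is sparse, but recovering C-to-T at both ends would implicate your preparation.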